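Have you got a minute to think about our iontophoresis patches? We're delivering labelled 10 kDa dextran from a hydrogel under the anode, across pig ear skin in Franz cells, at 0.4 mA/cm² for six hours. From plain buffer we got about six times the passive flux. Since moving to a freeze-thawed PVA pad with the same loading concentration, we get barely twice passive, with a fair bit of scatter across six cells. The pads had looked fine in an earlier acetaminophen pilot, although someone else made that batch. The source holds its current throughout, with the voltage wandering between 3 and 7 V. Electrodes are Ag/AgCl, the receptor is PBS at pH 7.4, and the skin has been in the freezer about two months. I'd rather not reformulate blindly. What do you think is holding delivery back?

My best bet is that the PVA is releasing dextran too slowly. Freeze-thawing creates a network that can pass acetaminophen and small ions easily while holding back a 10 kDa polymer, so neither the pilot nor the steady current clears the pad.

I'd consider these causes, in order:

1. The network is too tight or varies between pads. Try fewer cycles or less PVA, starting around one or two cycles at 8 to 10%, and standardise thickness and thawing. If you load by soaking, check the actual content, since dextran can take days to equilibrate.
2. Contact is patchy or the pad is drying, which would fit the scatter and wandering voltage. Wet the skin with a thin film of donor solution, apply light, uniform pressure and cover the cell.
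3. The pad's electrolyte is weakening electroosmosis, which is what carries dextran through skin. Extra salt or a pH falling towards 4 or 5 reduces that flow. Match your successful buffer and check surface pH afterwards. The anode also consumes about 90 µmol of chloride per cm² over your run, equivalent to roughly 0.65 mL of PBS, so a thin pad can run short. A buffered saline reservoir behind it fixes that.
4. The skin differs between runs. Two months frozen is usually acceptable, but check resistance and spread each ear across treatments.

Start with a six-hour release test without skin, comparing three pads against solution across a 0.45 µm low-binding membrane. Dissolve a spare pad in hot water to check its loading. Low loading or poor release points to the first cause.

Then compare solution, pad alone and pad with a wetting film on matched skin, logging voltage. Recovery with the film suggests contact, provided you use dextran-free buffer for this test. A late voltage climb suggests drying or chloride depletion, while poor delivery from solution implicates the skin or electrodes.

If looser PVA still releases poorly, try 1% agarose in the same buffer, which has much larger pores.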